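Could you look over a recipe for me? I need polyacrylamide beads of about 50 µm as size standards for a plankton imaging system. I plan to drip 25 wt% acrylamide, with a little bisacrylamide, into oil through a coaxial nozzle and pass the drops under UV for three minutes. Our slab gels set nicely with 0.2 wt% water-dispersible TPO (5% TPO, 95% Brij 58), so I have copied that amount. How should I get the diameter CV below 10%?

Cut the powder sharply and lengthen the exposure. Your slab recipe would put 0.19 wt% surfactant into the drops. That lowers interfacial tension and can turn regular dripping into a jet that sheds small, uneven beads. Even 0.1 wt% powder can do this, and a slab gives no warning.

1. Keep the monomer at 25 wt% so that it gels quickly.
2. Run photorheology at 0.1, 0.01 and 0.001 wt% powder, and take the lowest loading that gels reliably. Without a rheometer, start at 0.001 wt%: disperse 10 mg in 10 g of water and use 10 mg of that per gram of aqueous phase.
3. Illuminate for at least ten film gel times, starting near 20 minutes. At 3.6 mL/h total flow, that takes 1.2 mL of FEP tubing.
4. Establish steady dripping, size about 100 beads in oil, and check conversion by FTIR. If the cure is incomplete, add tubing before powder.

These starting values come from another monomer in a single device, so confirm them on a small acrylamide batch.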